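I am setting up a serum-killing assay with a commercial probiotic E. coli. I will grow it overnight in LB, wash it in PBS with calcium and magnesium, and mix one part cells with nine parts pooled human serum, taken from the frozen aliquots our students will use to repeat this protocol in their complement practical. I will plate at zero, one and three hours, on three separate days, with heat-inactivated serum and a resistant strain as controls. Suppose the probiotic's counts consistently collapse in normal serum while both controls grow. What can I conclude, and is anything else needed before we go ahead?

A reproducible collapse in normal serum, with growth in heat-inactivated serum, would show that the probiotic is killed by a heat-labile serum activity, with complement by far the most likely cause. That is biologically unsurprising. Probiotic E. coli need to persist in the gut, not the bloodstream, and a strain with short or missing O-antigen chains can be very vulnerable to the membrane attack complex.

The main alternatives fit poorly. Iron restriction, damage from washing or antibiotic residues in the pool should also affect the probiotic in heated serum, where it grows. Antibody-mediated clumping can lower colony counts without killing, but antibodies largely survive standard heat inactivation, so that too should appear in the control. Growth of the resistant strain argues against the unheated serum being indiscriminately toxic. Overnight cells can be harder to kill than exponentially growing ones, but that would tend to conceal sensitivity, and you would have seen killing regardless.

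For teaching, the usual danger is that a pilot works with fresh serum and the class receives material that has lost activity. You are testing the students' own frozen aliquots with their protocol on three separate days, which addresses that directly. The assay will not identify the activation pathway, exclude help from lysozyme or establish the product's clinical safety, but the practical depends on none of those claims.

You can go ahead as planned, with nothing added. Describe the strain as serum-sensitive under these conditions, with heat-labile killing consistent with complement.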